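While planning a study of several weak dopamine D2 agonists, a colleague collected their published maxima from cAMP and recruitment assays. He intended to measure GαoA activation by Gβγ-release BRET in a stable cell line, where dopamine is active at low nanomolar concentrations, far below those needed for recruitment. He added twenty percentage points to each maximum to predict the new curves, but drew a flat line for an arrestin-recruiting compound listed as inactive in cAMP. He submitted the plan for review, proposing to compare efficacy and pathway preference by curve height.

The predicted curves are probably all too low, including the flat one. D2 can couple to GαoA so efficiently that slight activation of the receptor pool drives the sensor to its limit. Adding a modest allowance can miss the plateau by 30 percentage points or more, and silence in cAMP does not establish zero efficacy.

The revision should begin with dopamine's EC50 across assays. If it is a few nanomolar at GαoA and many tens of times higher for GRK2 recruitment, he should draw every agonist reaching 95-100% of dopamine. Their potencies may still differ widely, and the weak agonists' EC50 values should shift less between assays than dopamine's.

He should then test up to about 10 µM, fit unconstrained maxima and include aripiprazole. If that known partial agonist reaches dopamine's plateau, height cannot rank efficacy. This check matters because not every laboratory sees saturation, and fewer receptors, an earlier read or native tissue may bring partial responses back.

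The efficacy ranking belongs in a less amplified assay, such as Gαi1 activation or arrestin recruitment. All assays need the same read time, so that binding kinetics do not pass for bias, and controlled GRK2 levels, which strongly affect arrestin signals.

For pathway preference, he should fit all agonists together within each pathway:

Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]

The system maximum Em and slope n are shared, A is concentration, τ is efficacy and KA is the functional dissociation constant. Each ligand's log(τ/KA) minus dopamine's gives its normalised transduction coefficient. Only a significant difference in that value between pathways supports bias, and he should check it with a second G protein. Unequal heights alone prove no preference, and a pathway with no detectable response leaves bias unquantified.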